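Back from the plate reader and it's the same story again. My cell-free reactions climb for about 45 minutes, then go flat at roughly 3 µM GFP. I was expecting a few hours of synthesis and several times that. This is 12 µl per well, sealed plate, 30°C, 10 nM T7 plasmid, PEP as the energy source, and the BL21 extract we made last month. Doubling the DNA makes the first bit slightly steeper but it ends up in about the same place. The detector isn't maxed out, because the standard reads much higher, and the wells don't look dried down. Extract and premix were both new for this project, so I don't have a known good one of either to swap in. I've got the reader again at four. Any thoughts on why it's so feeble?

My best bet is magnesium and energy supply. PEP is used up quickly and releases phosphate that ties up magnesium, and a new extract and premix may be poorly matched anyway. Extra DNA giving the same plateau fits that.

At four, run these in duplicate beside your usual reaction:

1. Titrate magnesium glutamate from about 4 to 20 mM final in 2 mM steps, counting what's in the premix. This is the likeliest fix.
2. At the plateau, give separate wells 1 µl additions of PEP (20 mM extra), magnesium (4 mM extra), both, amino acids (1 mM each) or water. Whatever restarts synthesis was limiting. Allow 30 minutes for GFP to mature.
3. Spot a finished reaction on narrow-range pH paper. If it's well below 7, check that the PEP was neutralised and that you have about 50 mM HEPES. Starting pH is worth checking too.
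4. Try a 5 µl reaction in a roomy well, or shake one in a tube. A better yield per microlitre suggests oxygen is limiting.

If nothing helps, remake the premix with fresh PEP, NTPs and amino acids, or try about 30 mM 3-PGA, which usually lasts longer. After that, suspect the extract, and run your plasmid in a commercial kit or a borrowed system before making another batch. If the extract was sonicated hard and frozen without a run-off, also try one aliquot after an hour at 37°C and a spin (12,000 g, 10 minutes, 4°C) beside an untreated one, since that may recover some activity lost to over-sonication.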